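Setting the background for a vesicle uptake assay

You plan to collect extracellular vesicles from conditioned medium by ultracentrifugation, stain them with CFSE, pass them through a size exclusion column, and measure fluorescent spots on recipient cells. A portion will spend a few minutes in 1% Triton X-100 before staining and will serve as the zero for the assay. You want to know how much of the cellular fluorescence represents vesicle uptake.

**Problem to watch for:** The Triton wells can look like the untreated wells. With ultracentrifuged 231-Br breast cancer vesicles, five minutes in 1% Triton at 37 °C before labeling and size exclusion leaves vesicle-like spots and no clear reduction in cellular fluorescence. Dye-only and medium controls stay low all the while. Preparations from other cells could be affected too.

**Possible cause:** My own suspicion is that some vesicles outlast the detergent, or that CFSE stains protein aggregates carried in the pellet or created during lysis. I would also allow for well-to-well scatter concealing a partial loss.

**Why it matters:** Subtracting a bright zero could remove your real signal. Dropping the control leaves the identity of the spots unsupported.

**Procedure:**

1. Divide a single preparation in two. Treat one half with detergent and the other with buffer for the same time and at the same temperature.
2. Stain and purify both identically. Dose by equal eluate volume, since matching particle numbers would compensate for the loss you are trying to detect.
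3. Prepare buffer, dye-only and identically processed unconditioned-medium controls. They cover autofluorescence, dye carryover and serum particles, but cannot identify a spot as a vesicle.
4. Establish whether the labeled particles have gone. This is the essential step. Examine both eluates by particle counting, fluorescence and electron microscopy, then image them on replicate wells next to dye alone.
5. If fluorescence remains, raise the amount of detergent per particle and treat for longer than five minutes. Success is not assured, so go through step 4 again.
6. Recheck whenever you change the purification, the label or the order of treatment.

**Decision:** Accept the Triton sample as zero only when it reads at the dye-only level. If it stays higher, uptake is still possible, but report "cell-associated CFSE-labeled material" until you identify what is fluorescing.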